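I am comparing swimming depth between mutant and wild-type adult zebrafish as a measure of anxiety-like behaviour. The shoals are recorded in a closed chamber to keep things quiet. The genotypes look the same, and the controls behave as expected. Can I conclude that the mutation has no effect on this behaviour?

You first need an exposed test. A sheltered chamber can erase strong mutant bottom-dwelling while leaving wild types unchanged, so your controls cannot vouch for it.

Film fresh shoals of both genotypes with the same tank uncovered in the middle of the room, matching water depth and brightness. Keep the chamber condition too, since some mutants favour the surface only there. Score top, middle and bottom occupancy per shoal, and compare the genotype difference between settings. Conclude that there is no meaningful effect only if the confidence intervals exclude one in both.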